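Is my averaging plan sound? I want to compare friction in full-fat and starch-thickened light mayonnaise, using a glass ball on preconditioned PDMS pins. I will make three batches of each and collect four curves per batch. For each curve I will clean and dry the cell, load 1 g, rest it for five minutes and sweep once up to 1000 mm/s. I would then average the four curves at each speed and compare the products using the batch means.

Friction curves can be averaged as repeats when they share the same measurement history, and yours do. Each comes from a fresh portion swept once in a cleaned cell, so your plan is sound.

Averaging becomes a problem when a thickened emulsion stays in the contact for several sweeps. In some mayonnaises on glass and PDMS, friction can then fall from sweep to sweep, proportionally more in the reduced-fat version. Pooling those sweeps dilutes the difference between products, and dropping the first can nearly remove it. Your four curves are all first sweeps, so you have no mixture of fresh and previously swept material to separate.

At each speed, add the four friction coefficients from a batch and divide by four. Then calculate each product's mean and standard deviation from its three batch means. Describe the result as friction during a single sweep of fresh sample. Keep all four curves per batch and go ahead as planned.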